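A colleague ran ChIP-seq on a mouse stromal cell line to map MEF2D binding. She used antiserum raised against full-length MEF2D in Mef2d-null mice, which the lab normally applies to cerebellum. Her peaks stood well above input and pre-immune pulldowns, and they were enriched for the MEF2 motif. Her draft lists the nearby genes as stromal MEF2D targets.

That attribution is premature. Other MEF2 proteins bind the same motif, and knockout hosts can make antibodies against paralogs they express. If this line has little MEF2D, a relative could generate every peak. She should blot the line beside cerebellum for all four MEF2 proteins, using purified standards to compare amounts. She should then repeat the ChIP after removing MEF2D and, separately, each abundant paralog. Peaks that persist without MEF2D cannot be credited to it, and loss with a paralog identifies their likely source. Meanwhile, she should call them antiserum-enriched regions.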